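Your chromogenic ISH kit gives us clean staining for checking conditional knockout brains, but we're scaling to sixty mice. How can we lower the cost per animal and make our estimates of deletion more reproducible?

The biggest saving is staining fewer, better matched sections. Start with three or four per mouse at fixed atlas levels, mount several per slide and draw a tight hydrophobic barrier to reduce reagent volume. Pilot any probe dilution first, because weak staining mimics deletion.

Keep fixation, section thickness and development time constant. Balance genotypes across batches, and include a reference brain and negative control in every run. Use a probe within the floxed region, since truncated transcripts can persist.

Image at fixed settings and count the fraction of positive cells blind in QuPath, using a spared region to check staining quality. Report one value per mouse for each region, relative to floxed littermates.

Chromogenic staining can badly underestimate mosaic deletion, since it is nonlinear and positive cells probably mask negative neighbors in packed layers. Before scaling, check a few mutants and controls cell by cell with fluorescent ISH or, for receptors, recordings. Include Cre-expressing regions that look spared.

If you only need bulk deletion, qPCR on tissue punches is cheaper, with ISH on a subset to confirm the pattern.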